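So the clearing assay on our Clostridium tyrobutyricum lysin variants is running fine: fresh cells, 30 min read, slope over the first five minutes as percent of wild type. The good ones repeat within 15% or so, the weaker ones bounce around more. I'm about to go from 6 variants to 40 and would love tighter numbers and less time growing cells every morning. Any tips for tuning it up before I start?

The biggest gain would be one large frozen batch of cells, which removes both the morning culture and much of the daily variation. Harvest at your usual OD, wash, and resuspend at about twenty times working density in buffer with 15 to 20% glycerol. Freeze single-use aliquots at -80, making twice what you expect to need. Thaw, wash and dilute them the same way each time.

Before committing, compare frozen and fresh cells with your six variants. Absolute rates may change, which is fine if the ranking holds and the cells alone stay reasonably steady. Clostridia can autolyse, so keep the stock on ice and warm only what each plate needs. If background clearing is high, try heat-treated cells, say 80 °C for 10 minutes, and check the ranking again.

The weak variants probably bounce because they barely move the OD in five minutes. Some also may not have got going yet, since impaired lysins can lag, sometimes for over an hour, before clearing well. Yours may not, so check your existing curves for late steepening and run that six-variant comparison for at least three hours. Fit the steepest linear stretch wherever it falls, subtract the no-enzyme slope over the same window, and report any lag separately, at equal enzyme concentrations because lag depends on dose. Keep the 30 minute read if it captures everyone's steepest stretch, but rerun any of the 40 that are still flat or speeding up for longer. For any that remain noisy, use three to five times more enzyme and express the rate per microgram, staying within the range where rate tracks dose.

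For 40 variants, I'd run triplicates across two plates, each with a four-point wild-type dilution series in duplicate and several no-enzyme wells. Reading variants against that curve corrects for nonlinearity. Use single-use enzyme aliquots and dilute with 0.1 mg/ml BSA to limit losses to plastic. Put the enzyme in first, then start by adding cells from a well-mixed reservoir, working in half plates if loading eats into the early slope.

Repeat on three days with the positions shuffled. Agreement within 15% is already good for this assay, so I wouldn't chase much better. Just confirm your best few on fresh cells with a second protein prep.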